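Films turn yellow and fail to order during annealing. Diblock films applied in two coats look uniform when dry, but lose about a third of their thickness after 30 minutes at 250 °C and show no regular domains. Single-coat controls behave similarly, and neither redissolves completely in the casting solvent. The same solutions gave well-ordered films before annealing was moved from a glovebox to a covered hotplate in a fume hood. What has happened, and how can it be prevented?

The polymer has almost certainly oxidised. A cover does not exclude air, and at 250 °C oxygen causes both chain scission and crosslinking. Volatile fragments account for the thickness loss, oxidation products for the yellowing, and crosslinks for the insolubility and failure to order. The single-coat controls rule out the second coat as the cause.

The damaged films cannot be recovered, so cast fresh ones and use one of these methods, in order of preference:

1. Return to the glovebox, ideally below 10 ppm oxygen, with the original schedule.
2. Use a vacuum oven or sealed chamber. Evacuate and backfill with nitrogen three times before heating, then maintain vacuum or a gentle nitrogen flow.
3. If only air is available, try 170 to 180 °C, provided this is well above both glass transitions. Ordering will be slower and oxidation remains possible, so solvent vapour annealing is better for sensitive blocks such as polydienes or PEO.

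Let samples cool below about 100 °C before admitting air, since unloading hot can spoil a good anneal.

To confirm, split one film and anneal half in the hood and half under nitrogen. The protected half should stay colourless, keep nearly all its thickness, order and redissolve. Check the hotplate with a surface thermocouple too, because a different, covered plate may run hotter than the original.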